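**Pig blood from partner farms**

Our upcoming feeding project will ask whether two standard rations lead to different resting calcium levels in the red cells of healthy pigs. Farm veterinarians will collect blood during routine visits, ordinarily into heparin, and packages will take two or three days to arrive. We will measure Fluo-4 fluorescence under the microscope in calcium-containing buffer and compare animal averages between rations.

1. **Request citrate-phosphate-dextrose-adenine (CPDA) blood at 4°C, and measure within 72 hours.** Healthy human red cells read brighter within three days in room-temperature heparin or EDTA, though how much reflects calcium rather than dye behavior is unclear. Pig cells may do likewise.
2. **Compare held and fresh blood from the same pigs in one sitting.** Even the human findings differ across labs.
3. **Require near-fresh hemolysis and signal differences well below the ration effect sought.** Larger errors could obscure it. Keep handling that passes, and otherwise shorten the delay.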